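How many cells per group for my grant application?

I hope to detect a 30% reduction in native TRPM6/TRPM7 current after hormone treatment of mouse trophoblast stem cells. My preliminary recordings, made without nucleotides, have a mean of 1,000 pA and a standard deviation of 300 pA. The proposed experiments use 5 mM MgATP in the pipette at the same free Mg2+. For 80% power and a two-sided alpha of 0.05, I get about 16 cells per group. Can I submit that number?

Not yet, because your mean belongs to a different solution. It would carry over if these channels were MgATP-insensitive, as reported for overexpressed heteromers. At native levels, though, TRPM6 only lifts the IC50 from around 1.5 to 3.2 mM.

Your expected control mean is 1,000 / (1 + (5/3.2)^1.8), or about 310 pA. The difference you are looking for shrinks from 300 pA to roughly 93 pA.

Now use n ≈ 16 × (SD/difference)^2. You would still need 16 cells if the SD shrank in proportion, but leak and noise do not shrink with the current. If the SD only halved, for example, you would need about 42 per group.

The fitted curve cannot predict that variance. Run a short pilot alternating both solutions, measure at +80 mV around 400 seconds after break-in, and calculate n from the MgATP cells.

If you only need to supply kinases, consider 1–2 mM, which should preserve about 90–70% of the current. Confirm with a positive control that the hormone's pathway still works.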